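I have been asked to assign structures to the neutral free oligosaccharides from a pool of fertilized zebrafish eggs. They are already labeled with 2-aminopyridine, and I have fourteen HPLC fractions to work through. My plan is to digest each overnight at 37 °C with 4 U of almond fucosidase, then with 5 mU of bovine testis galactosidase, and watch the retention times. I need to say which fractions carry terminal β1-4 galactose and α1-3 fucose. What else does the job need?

I need LC-MS compositions first, because an unmoved peak could fool me. In this material, glycans assigned a Galβ1-4Gal cap resist the galactosidase, and their antenna fucose resists the fucosidase. Nobody has quantified this, and the cap is inferred mainly from composition and known zebrafish structures.

I will flag any fraction with more hexoses than the core plus one galactose per antenna explains, such as Hex7HexNAc3dHex2. That only makes it a candidate, since mass cannot identify a sugar or linkage.

Next I will test both enzymes on an authentic capped, fucosylated glycan, or on a flagged fraction if I cannot get one. I will use my usual doses and, in case it helps, ten times as much. Galβ1-4GlcNAc and Lewis x controls go alongside, though they only show that the enzymes are active.

If anything shifts, I will count the lost residues by MS and adopt the conditions only if the capped antenna was cleaved. Otherwise I will write "resistant, unresolved" and try MS/MS against standards. I will enter "absent" only with a cap-validated digest or independent structural evidence.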